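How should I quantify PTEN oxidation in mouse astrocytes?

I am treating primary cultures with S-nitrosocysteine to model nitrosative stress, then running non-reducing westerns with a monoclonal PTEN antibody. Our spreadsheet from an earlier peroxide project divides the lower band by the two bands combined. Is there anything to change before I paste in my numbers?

Measure the disappearance of reduced PTEN instead: 100 × (1 − R_treated/R_untreated), where R is the reduced band divided by total lane protein. After S-nitrosocysteine, oxidized PTEN can become nearly invisible to a monoclonal, so your spreadsheet would understate oxidation.

Treat portions of each lysate with vehicle, 20 mM DTT or 20 mM ascorbate. Signal that returns only with DTT supports a disulfide, provided your ascorbate works on a known S-nitrosothiol.

This behavior is not established for astrocytes. Keep your ratio if both bands resolve and together match the DTT signal at every dose.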